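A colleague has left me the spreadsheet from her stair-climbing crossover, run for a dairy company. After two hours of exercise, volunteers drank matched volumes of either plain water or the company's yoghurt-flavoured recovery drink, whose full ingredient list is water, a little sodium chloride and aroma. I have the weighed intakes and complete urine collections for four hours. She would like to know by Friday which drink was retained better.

Neither bottle contains any carbohydrate, whatever the flavour suggests. I would need stool weights if this were a concentrated milk drink, because sugar left unabsorbed after exercise can carry enough water out through the bowel to wipe out a urine saving. Lightly salted water gives me no such cause, and intake is matched.

I'll go ahead with retention = (intake − urine)/intake for each visit, take the difference within each volunteer, and send her the individual differences with their mean and confidence interval.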